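Neuroscientists apportion calcium entry among a dendrite's channel types by blocking each and measuring what disappears. T-type blockers, however, also shrink the voltage spike that opens the other channels, so the loss probably overstates the T-type share. The safeguard is to record the local spike under each drug. A response can be assigned to one component only if we know what happened to the signal driving it.

Exercise

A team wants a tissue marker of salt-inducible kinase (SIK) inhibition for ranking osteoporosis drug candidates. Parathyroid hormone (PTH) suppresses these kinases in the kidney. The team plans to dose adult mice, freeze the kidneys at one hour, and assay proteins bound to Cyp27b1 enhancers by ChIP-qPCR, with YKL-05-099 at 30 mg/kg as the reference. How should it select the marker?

Solution

Here too the driving signal is uncontrolled, and a drug that shifts it will seem to do more or less at its target than it really does. Read PTH for the spike and enhancer occupancy for calcium. Choosing the most responsive marker could favour candidates that release hormone, and discard good inhibitors that don't.

Phospho-CREB carries this risk. It can climb severalfold after YKL-05-099, probably because that compound can elevate serum PTH. The structurally distinct SK-124 can bring the coactivator CRTC2 to the enhancers while both stay flat. Since the PTH rise isn't found consistently across laboratories, the team needs its own measurements.

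It should test both markers with both inhibitors and their vehicles, and track PTH and the gene's suppressor, FGF23, from 30 minutes to 24 hours, including the one-hour harvest. It should then adopt the marker that responds to both drugs, even where PTH holds steady. CRTC2 is the likely choice.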